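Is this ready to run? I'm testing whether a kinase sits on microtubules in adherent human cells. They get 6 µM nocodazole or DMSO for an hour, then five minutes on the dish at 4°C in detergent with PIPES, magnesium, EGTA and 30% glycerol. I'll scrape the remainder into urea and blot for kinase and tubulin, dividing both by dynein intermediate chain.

Best answer: People will worry about cold destroying your microtubules, but that glycerol buffer stabilises them through a short extraction.

I'd look at how many processes can move each number. When several feed one readout, attributing it all to one gives the wrong amount. Glucose vanishing from a Burkholderia culture looks like uptake, for example, though much has merely become gluconate in the medium.

Your bands reflect both release from microtubules and capture by whatever else stays on the plastic, including nuclei. Nocodazole actually increases dynein in this fraction, together with dynactin, BICD2 and LIS1, most likely through capture at the nuclear envelope. Divide by that growing band and an unchanged kinase will appear depleted, just like a microtubule binder.

So change the denominator first. Load equal cell equivalents, check them with a total protein stain, and confirm that tubulin and MAP4 or EML4 drop. Since the kinase band is itself a balance of gains and losses, stain for the kinase with and without drug, before and after extraction, to see what holds it.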